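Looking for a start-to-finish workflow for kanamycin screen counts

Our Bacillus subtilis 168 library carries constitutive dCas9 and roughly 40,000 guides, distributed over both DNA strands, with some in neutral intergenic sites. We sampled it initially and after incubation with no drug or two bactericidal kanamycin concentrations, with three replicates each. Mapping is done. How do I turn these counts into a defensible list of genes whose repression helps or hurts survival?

The decision that matters most is to analyze template-strand guides as a separate set of mild knockdowns. People often throw them away as inactive. However, constitutive dCas9 eliminates strong guides against ribosomal genes before treatment, and these genes are so dosage-sensitive that their weak guides still produce phenotypes.

1. Record which strand each guide pairs with. Coding-strand pairing gives strong repression. Never combine the classes in one average.
2. Make the neutral intergenic guides your null. Template-strand guides within genes would contaminate it with real effects.
3. Normalize to frequencies. Baseline fitness is log2(untreated/initial), and the response at each dose is log2(kanamycin/untreated).
4. Place a count cutoff where replicate agreement breaks down. Use coding-strand guides for any gene with at least two above it in the untreated samples.
5. Switch to template-strand guides for essential genes whose strong guides dropped out, and identify these rows in your table. A flat response is inconclusive because repression may have been too slight.
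6. Average the chosen guides and compute Z = (gene mean − null mean)/null standard deviation. Run a Mann-Whitney test against the null guides for each gene, followed by Benjamini-Hochberg correction.
7. Display template-strand responses by functional category. A single histogram will be dominated by inactive guides.

Expect the ribosomal category to sit above the controls, possibly more clearly at your higher dose. Reduced translation probably protects through slower metabolism or persistence. Don't extend that expectation to every essential gene, since cell wall and replication knockdowns often sensitize. Direct support comes from a single species, so the size in yours needs measuring.

Finally, see whether enriched guides carry a modest baseline cost, as genuine knockdowns should. Slow strains can also gain apparent enrichment because the untreated pool doubles more often, so confirm with absolute colony counts. Use inducible strains adjusted to about 50–90% of control fitness without drug, favoring genes at the ends of operons to limit downstream effects.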